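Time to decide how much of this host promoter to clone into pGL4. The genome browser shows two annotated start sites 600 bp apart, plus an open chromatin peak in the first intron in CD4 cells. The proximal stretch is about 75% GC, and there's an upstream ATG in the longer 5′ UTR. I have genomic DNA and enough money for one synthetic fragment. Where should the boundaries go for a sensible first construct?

I'd take about 1 kb upstream of the distal start site through to 50 to 100 bp past the proximal one, roughly 1.7 kb in all. That keeps both promoters in their native spacing. Check CD4 CAGE data in FANTOM5 first to see which start is used, and move the 5′ boundary if it cuts through an accessible or conserved region.

End before the gene's coding ATG. Keep the upstream ATG if it lies between the starts, but check its reading frame in the finished construct, since an ORF overlapping luciferase can suppress output from the longer transcript. Also check for a splice donor without an acceptor. If the distal start dominates, ending just before that ATG is cleaner.

Leave the intronic peak out for now. You can later amplify about 500 bp around it and test it in the BamHI/SalI sites downstream of luciferase.

Try genomic PCR first, using Q5 with GC enhancer, about 50 ng of template and an annealing gradient. Save the synthesis for the GC-rich stretch if that fails, checking that the vendor accepts it. Clone into promoterless pGL4.10 and sequence the whole insert.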